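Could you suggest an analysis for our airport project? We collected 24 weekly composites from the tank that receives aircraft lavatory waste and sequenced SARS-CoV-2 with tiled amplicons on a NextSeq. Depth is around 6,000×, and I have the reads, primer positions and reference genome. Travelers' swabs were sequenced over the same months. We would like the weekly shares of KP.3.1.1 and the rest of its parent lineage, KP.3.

Estimate the proportions of individual genomes, or haplotypes, and add them up by lineage only at the end. Standard Freyja gives each lineage one barcode, but your travelers' viruses carry additional mutations, some shared with the neighboring lineage. The fit can explain these by moving abundance in either direction. Your depth cannot correct that mismatch, and bootstraps miss it because every resample uses the same barcodes.

WEPP automates the haplotype fit:

1. Supply your three inputs and a complete, lineage-labeled mutation-annotated tree covering those months, including inferred ancestors.
2. Mask bases below Phred 20 and alleles below 0.5%. Group haplotypes that differ only at uncovered sites.
3. Place reads by parsimony, weighting each by 1/[(1 + mismatches) × number of equally good placements].
4. Score nodes by summed read weight times the square root of the genome fraction those reads cover. Take the best, subtract its reads from other scores, and repeat for up to 300 nodes.
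5. Add neighbors to reach about 5,000 candidates. Fit proportions by minimizing depth-weighted absolute differences between observed and predicted allele frequencies.
6. Merge haplotypes below 0.5% into their nearest candidate, rarest first, and refit. Dropping them together could erase a real cluster.
7. Add neighbors within two mutations of the survivors. Repeat fitting and pruning until stable, for at most ten rounds.
8. Sum into KP.3.1.1, remaining KP.3 and everything else, including aliased descendants.

Pool any groups spanned by indistinguishable haplotypes. Flag alleles with weighted residuals over two standard deviations from the mean, depth above 60% of average and error exceeding half their observed frequency. They suggest missing variants, poor selection or artifacts.

Compare with the swabs, remembering that gains may shrink for travelers from poorly sequenced regions. Validation is still limited, so test this split on simulated mixtures of real genomes.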